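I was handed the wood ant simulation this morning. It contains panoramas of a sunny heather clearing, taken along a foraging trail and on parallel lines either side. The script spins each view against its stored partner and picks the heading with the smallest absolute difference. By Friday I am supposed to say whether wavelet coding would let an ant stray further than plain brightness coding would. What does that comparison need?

A uniform sky has no detail, so its wavelet detail coefficients are zero. My wavelet condition therefore changes two things at once: it extracts features and it removes the sky. Plain brightness keeps the huge contrast around nearby heather, and probably locks onto the very outlines that move most.

So I need brightness images with the sky set to zero, both stored and current, and everything else untouched. I'll overlay the mask to make sure sunlit soil survives, and check that black sky really is closer to the heather's intensity. That becomes the competitor to beat, with the original greyscale shown beside it.

I'll score the distance at which a tenth of positions miss by more than 22.5°, then try other cutoffs. I also need 0.5, 1, 2 and 4°/px. Adjusted pixels could well overtake wavelets at 1°/px, and I'd expect any wavelet lead at the finest setting, where distant plants retain texture. That expectation rests on limited simulation evidence, so I'll sum coefficient magnitudes by column and see which plants actually carry the weight.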